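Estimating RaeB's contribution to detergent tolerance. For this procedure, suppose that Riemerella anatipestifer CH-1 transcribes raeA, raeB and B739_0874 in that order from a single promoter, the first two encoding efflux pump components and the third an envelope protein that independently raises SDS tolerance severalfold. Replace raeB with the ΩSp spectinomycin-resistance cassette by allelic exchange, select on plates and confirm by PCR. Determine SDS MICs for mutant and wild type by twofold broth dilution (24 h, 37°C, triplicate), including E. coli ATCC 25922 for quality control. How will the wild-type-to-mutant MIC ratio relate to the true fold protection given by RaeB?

For this ratio to measure RaeB's protection, I need everything else that affects SDS tolerance to be equal in the two strains, so that it cancels. That includes the B739_0874 protein, whose only promoter lies upstream of raeB.

Would it still be made? An insertion need not silence downstream genes, since some cassettes allow readthrough. But the Ω cassette is deliberately flanked by transcription terminators and translation stops, so it blocks expression from upstream in either orientation. With no second promoter to rescue it, I expect B739_0874 to be largely switched off. PCR would confirm the correct replacement, and the E. coli control would check the assay, but neither would reveal this loss.

Is the effect large enough to matter? Twofold dilutions could hide a small change, but this protein independently gives severalfold protection, which amounts to roughly two dilution steps. My mutant therefore lacks two defences that the wild type has. If they combine roughly multiplicatively, a true fourfold RaeB effect and a fourfold envelope effect would, for illustration, appear as sixteenfold.

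So I expect the ratio to overestimate RaeB's protection, probably by severalfold, and it could exceed one even if RaeB did nothing against SDS. I would instead make an unmarked, in-frame raeB deletion and confirm normal B739_0874 transcription by RT-qPCR. Supplying raeB alone should fully restore that strain, whereas it should only partly restore the Ω mutant.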